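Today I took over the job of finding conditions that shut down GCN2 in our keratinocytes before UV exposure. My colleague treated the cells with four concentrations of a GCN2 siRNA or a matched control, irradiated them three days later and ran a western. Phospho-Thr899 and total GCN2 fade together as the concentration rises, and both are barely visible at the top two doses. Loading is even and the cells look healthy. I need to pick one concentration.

Can I trust the fading band? I would hesitate with A-92, because inhibited GCN2 can keep its Thr899 signal after eIF2α phosphorylation has stopped. Not every lab sees that, so I would check both sites if we switched to the drug.

These cells received siRNA, however, and the total GCN2 blot shows that the protein itself is disappearing. The ordinary reading therefore holds. I will take the lower of the two concentrations that give nearly complete depletion, confirm it in a fresh transfection and proceed with the UV experiment.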